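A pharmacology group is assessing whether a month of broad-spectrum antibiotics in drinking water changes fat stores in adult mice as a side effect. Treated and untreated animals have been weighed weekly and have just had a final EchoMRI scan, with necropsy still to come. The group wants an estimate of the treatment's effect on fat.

A fat reading arises from classifying hydrogen signals from the whole animal, including its gut contents. As a simple model, write R = F + kC, where R is the reading, F is true fat, C is caecal content mass and k is the fraction scored as fat.

The group difference is then ΔR = ΔF + Δ(kC). With similar, normal caeca, the last term roughly cancels. Antibiotics enlarge C, so it may persist and mask fat loss.

Correcting body weight changes nothing in this equation. Weighing C cannot recover F, because k varies between animals. Rescanning without the caecum introduces another error, which can raise control readings.

We therefore need an index of F that contains no C, namely dissected fat. One worker weighs the mouse, then removes and weighs the full caecum. A second, blind to treatment and caecum, weighs interscapular brown, inguinal white and visceral white depots within fixed boundaries. For each, fit grams = intercept + treatment effect + slope × (body mass − full caecal mass).

This artefact is known from germ-free mice and untested with antibiotics. To check, see whether treated mice show higher R at equal summed depot mass.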